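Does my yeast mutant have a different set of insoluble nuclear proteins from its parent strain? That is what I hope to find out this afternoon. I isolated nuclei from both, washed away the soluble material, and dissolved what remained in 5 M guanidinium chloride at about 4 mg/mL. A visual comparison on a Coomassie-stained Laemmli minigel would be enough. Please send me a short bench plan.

Guanidinium will precipitate SDS in your wells, so running uninterrupted risks poor lanes, but prior cleanup should be unnecessary. Take both extracts to 3 M by adding 8 µL of water to 12 µL. Add 5 µL of 5× Laemmli buffer, boil, and load. Use 80 V until precipitate appears and the dye is in the stacking gel, since rinsing before then can remove sample. Power down, flush the wells, renew the running buffer, and finish. Recovery is uncertain, so check known proteins with and without guanidinium in separated lanes.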